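Why would a yeast mutant with normal timing seem to rush into division? According to my reading, screens often score the volume that a newborn cell adds before committing. That depends on how fast it grows as well as how long it waits, so sluggish growth masquerades as a missing inhibitor.

I found something similar on naming cells from their RNA. Each candidate identity is scored as marker expression minus control expression. Badly matched controls give some identities a head start, and related cell types can all end up with one name. Both rankings are swayed by something nobody meant to rank.

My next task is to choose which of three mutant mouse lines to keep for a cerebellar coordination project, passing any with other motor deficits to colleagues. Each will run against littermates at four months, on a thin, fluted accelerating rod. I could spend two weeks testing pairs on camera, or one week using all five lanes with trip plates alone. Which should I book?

I too would be ranking on a figure with a side input, and such rankings can pick out whoever is extreme on that input. Fall latency is my volume gain, and walking is the waiting time I actually care about. Riding round while gripping the flutes adds a bonus that may differ by line, like each identity's head start. A line that lets go readily could look the least coordinated, and I'd keep the wrong mice.

The RNA remedy is to cancel the bonus. Mine would be to stop at the first passive rotation, but that could wipe out exactly the kind of real deficit my colleagues want.

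I'll book the camera. Every trial will run to a fall or 300 seconds and yield a first-rotation time, a total time and a rotation count. A line with shortened walking is my coordination candidate. One that walks about as long as its littermates, but rotates less and falls earlier, goes to my colleagues for weighing and grip testing.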